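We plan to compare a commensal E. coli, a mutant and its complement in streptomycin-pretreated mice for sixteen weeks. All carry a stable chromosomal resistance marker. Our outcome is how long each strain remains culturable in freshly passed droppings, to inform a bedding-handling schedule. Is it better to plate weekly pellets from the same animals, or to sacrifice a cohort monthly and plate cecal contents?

Most people would worry about losing a resistance plasmid, but your marker is chromosomal.

A subtler issue is that you would be sampling what leaves a system. When that stands in for what remains, anything retained goes uncounted. Strains can persist in mice after 7 to 12 weeks of negative feces, so claims about final colonization or internal rescue need separate gut segments plated from all animals.

That error requires shedding to be a substitute for something else, and shedding is your actual outcome. Necropsy is unnecessary for it, and cecal counts would not tell you what reaches the bedding.

Use the weekly pellets. Weigh, homogenize and plate them selectively through week 16, then compare the strains' durations of detectable shedding, stating your detection limit.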